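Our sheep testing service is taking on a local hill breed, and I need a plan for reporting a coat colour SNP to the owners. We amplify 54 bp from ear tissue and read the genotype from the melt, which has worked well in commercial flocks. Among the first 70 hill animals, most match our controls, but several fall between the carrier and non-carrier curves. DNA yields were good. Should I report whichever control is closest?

Hold those reports, because the intermediate animals could be carriers. This breed may have a variant beneath a primer that your commercial flocks lack. If it lies on the chromosome bearing the colour allele, that allele can be underamplified, making a carrier resemble a non-carrier. Even a 5' mismatch may be enough, although how often is poorly established.

First, repeat the intermediate samples and compare their normalised and derivative curves with the controls.

If the extra shape persists, place new primers outside the assay and sequence about 500 bp around the SNP from an intermediate animal, a typical carrier and a non-carrier. Inspect both original binding sites from end to end. Reading the 54 bp product would only show your own primers at those positions.

If either site varies, retire the assay. Report from sequencing while you move the primer and validate it on about two dozen diverse hill sheep.

Finally, replicate and sequence representatives of every curve group, including apparent non-carriers, because a completely missed allele leaves no warning shoulder.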